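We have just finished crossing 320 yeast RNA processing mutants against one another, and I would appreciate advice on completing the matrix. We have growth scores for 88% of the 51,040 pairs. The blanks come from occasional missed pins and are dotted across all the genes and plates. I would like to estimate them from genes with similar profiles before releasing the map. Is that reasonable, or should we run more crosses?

Gaps like yours arise when individual transfers fail, leaving nearly random holes. Scattered coverage becomes a concern when half or more of the pairs are missing, because genes then share few measured partners, and fully crossing a random reference panel may impute better. At 88% coverage, your genes share about 320 × 0.88², nearly 250 partners.

Go ahead with ordinary neighbor-based imputation, without extra crosses. Performance is uneven across labs, so hide some random measured scores before computing similarities or features, and check how well you recover them.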